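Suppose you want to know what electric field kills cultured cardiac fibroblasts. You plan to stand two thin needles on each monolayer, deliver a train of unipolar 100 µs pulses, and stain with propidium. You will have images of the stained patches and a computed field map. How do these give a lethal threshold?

Most people would stain tomorrow and calculate threshold = voltage × simulated border field at 1 V. That requires a faithful simulation and a stationary border. In carcinoma monolayers, however, such pulses make thin cathodes produce unmodeled gas, and lesions peak at 2–4 hours, then hold or shrink. A retreating border sits in stronger field, raising the answer. Fibroblasts may behave otherwise, and labs' results differ, so watch for gas and compare early with next-day wells. Start with a 1.2-mm cathode, simulate that geometry, and stain at 2–4 hours.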